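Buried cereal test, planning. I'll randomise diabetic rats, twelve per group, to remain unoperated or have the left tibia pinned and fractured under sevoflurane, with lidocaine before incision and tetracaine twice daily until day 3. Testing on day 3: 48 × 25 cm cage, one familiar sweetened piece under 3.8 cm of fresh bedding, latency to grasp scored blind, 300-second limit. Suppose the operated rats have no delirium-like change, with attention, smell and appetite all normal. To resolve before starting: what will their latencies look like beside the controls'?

The first thing to weigh is the leg, because latency includes walking and digging as well as noticing the food. On day 3 the operated rats will probably still limp and guard it, and local anaesthetic at the wound won't remove deep bone pain. But the pin stabilises the fracture, and the task asks very little of that limb. The cage is only about two body lengths long, excluding the tail, there is no climbing, and rats clear 3.8 cm of loose bedding with their snout and forepaws. As a rough estimate, even halving walking speed over a metre or two of searching would add only five to fifteen seconds. Latencies commonly vary between animals by tens of seconds, largely through sniffing, exploring and deciding where to dig. To produce a clear group difference, the injury would have to make the rats reluctant to move or dig at all, which is unlikely three days after stable fixation in animals with normal appetite.

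Residual drug effects are a weaker concern. Sevoflurane and the preoperative lidocaine will have cleared, and ordinary local doses of tetracaine shouldn't sedate the rats or affect their forelimbs. Handling for the last application could briefly distract them, so leave a consistent interval before testing.

With attention, smell and appetite normal, I would expect the operated rats' latencies to overlap broadly with the controls', perhaps slightly longer on average but with no clear difference at twelve per group. Most rats in both groups should retrieve the cereal well within 300 seconds. The fracture alone is unlikely to mimic a substantial delirium-like delay, so you can run the test as planned. Noting movement and time to first dig in the same trials will let you recognise any individual that is unusually lame, such as one whose pin has shifted.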